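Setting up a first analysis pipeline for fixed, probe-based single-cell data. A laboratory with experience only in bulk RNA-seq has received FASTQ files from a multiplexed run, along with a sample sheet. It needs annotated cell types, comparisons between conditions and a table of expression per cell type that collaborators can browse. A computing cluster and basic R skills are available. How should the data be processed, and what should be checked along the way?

Use Cell Ranger multi on the cluster, Seurat for annotation and edgeR for comparisons, assuming this is 10x Flex. First confirm the kit version and which probe barcode belongs to each sample.

- Run Cell Ranger with the matching probe set, reference and sample assignments, allowing about 16 cores and 128 GB. Check cell recovery, mapping, saturation and barcode rank plots for every sample.
- Filter each sample by its own distributions, starting around 200 to 500 genes minimum and 10% mitochondrial counts maximum. Remove doublets with scDblFinder, and consider SoupX if markers appear everywhere.
- Normalize, select 2,000 variable genes and cluster on about 30 principal components. Add Harmony only if batches split matching cell types.
- Annotate with SingleR or Azimuth, then verify using several markers per cluster. One or two probes often carry a gene, so for key genes, average each probe across called cells in the raw probe matrix and confirm the strongest marks the expected cell types.
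- Sum raw counts per sample and cell type, requiring about 20 cells, and analyze as bulk data with batch or donor in the design. Keep the default gene sums, since probe efficiency largely cancels between conditions. You need biological replicates, ideally three or more per condition. Check PCA for swaps, and compare proportions with propeller.
- Export pseudobulk CPM, percentage of cells expressing and cell numbers per type and condition. ShinyCell adds an interactive browser.

Tell collaborators that genes without probes are unmeasured, and that probe efficiency varies widely, so the table supports comparing a gene across cell types better than ranking different genes. Dividing by the number of designed probes won't fix that.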